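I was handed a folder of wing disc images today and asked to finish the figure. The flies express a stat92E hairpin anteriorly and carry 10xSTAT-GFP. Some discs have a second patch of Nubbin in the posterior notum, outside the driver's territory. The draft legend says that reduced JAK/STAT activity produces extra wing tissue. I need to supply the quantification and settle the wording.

The location of that patch bothers me, since those cells still have Stat92E. The pathway normally curbs expression of Unpaired, its own ligand, so the depleted anterior should be secreting more of it. Posterior cells can respond, and too much signalling can push notum towards wing. The legend may have the sign backwards for the cells that actually changed fate.

A ratio within each disc cannot tell me this. I need hairpin-free discs of the same age, imaged alongside fresh knockdowns, so that I can divide anterior by control anterior and posterior by control posterior. I expect the latter to exceed one, though I have no reliable figure for how much. I will also look for persistent anterior upd transcripts and reduced posterior mirror.

The most useful new cross is anterior dominant-negative Domeless. That tailless receptor holds on to Unpaired, so it should lower anterior GFP without producing the posterior patch. Its block may be gentler, which I will check. The legend can wait until then.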